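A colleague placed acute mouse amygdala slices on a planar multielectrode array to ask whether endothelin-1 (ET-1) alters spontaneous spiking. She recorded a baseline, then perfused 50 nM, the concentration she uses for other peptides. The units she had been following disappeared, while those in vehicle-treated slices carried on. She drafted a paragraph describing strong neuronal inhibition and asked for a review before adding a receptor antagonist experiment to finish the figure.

The paragraph should wait until the experiment has been repeated at 200 pM or less. Blood vessels in an acute slice can still contract, and ET-1 at 1 nM or above constricts them and disrupts recordings, probably by displacing tissue. An array detects only neurons close to its contacts, so movement can erase a unit. Silence at 50 nM therefore does not establish signaling through neuronal receptors.

The vehicle slices offer no reassurance because their vessels were never made to contract. Rescue by an antagonist would be equally ambiguous, since it would also block receptors on the vessels.

The repeat should run as follows.

1. Prepare 100 nM ET-1 by serial dilution. For pilots at 50, 100 and 200 pM, add 25, 50 and 100 µL, respectively, per 50 mL of perfusate.
2. Give each pilot a new slice, and photograph a large vessel beside the active contacts before and throughout exposure. Reduce the dose if it narrows or the tissue slides against the grid.
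3. Adopt the highest dose that leaves vessels unchanged and spike waveforms stable for 30 minutes. Waveform stability stands in for the series resistance check used in patching. Expect roughly 200 pM, which is 250 times below the original dose.
4. Compare firing rates with vehicle slices recorded for equally long. Look for partial slowing in units that remain identifiable. To measure threshold current and confirm that cells can still fire, patch some and deliver 500 ms steps from 0 to 500 pA.
5. Only then test the receptor, using ETB knockdown or blockade. Include blocker-only slices, because the ETB antagonist BQ-788 can itself increase firing at 2 nM.

The suggested dose rests on limited patch-clamp evidence, with nothing established between 200 pM and 1 nM. The imaging is needed to confirm that it suits this array.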